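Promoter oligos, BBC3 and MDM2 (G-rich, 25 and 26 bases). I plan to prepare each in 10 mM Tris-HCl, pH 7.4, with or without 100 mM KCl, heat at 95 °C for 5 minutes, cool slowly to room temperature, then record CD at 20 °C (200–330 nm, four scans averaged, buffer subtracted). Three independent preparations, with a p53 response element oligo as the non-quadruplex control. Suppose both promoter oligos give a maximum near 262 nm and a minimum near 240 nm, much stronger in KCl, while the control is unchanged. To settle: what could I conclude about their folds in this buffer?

A maximum near 262 nm with a minimum near 240 nm is the pattern expected from guanine stacking in a parallel G-quadruplex. An antiparallel fold would peak near 295 nm and dip near 260 nm, while a hybrid would show a substantial band or shoulder near 290 nm.

Could another structure mimic this? A-like duplexes and stacked G-rich single strands can also peak near 260 nm. However, 100 mM KCl should do little to single-strand stacking, and these G-rich oligos have no complementary strand to pair with. Potassium does strongly stabilise G-quartets, which readily explains the large increase, and the unchanged control argues against a general salt effect on the spectra. The weaker signal without KCl fits residual stacking or partial folding.

CD reports stacking geometry, so the assignment applies whether one strand or several make up each structure. If the three preparations agree, I can conclude that both the BBC3 and MDM2 oligos form potassium-stabilised, predominantly parallel G-quadruplexes in this buffer at 20 °C.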